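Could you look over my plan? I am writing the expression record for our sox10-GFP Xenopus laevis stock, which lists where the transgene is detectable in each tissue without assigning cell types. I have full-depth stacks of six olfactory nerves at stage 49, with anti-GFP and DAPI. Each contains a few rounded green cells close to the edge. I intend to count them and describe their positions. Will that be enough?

Yes, go ahead. Trouble arises when this reporter stands in for ensheathing glia, since the hundreds of fusiform cells around the axon bundles take vimentin staining to reveal. Your record concerns transgene expression itself, so GFP is the right readout.

Tally the nucleated green cells through each stack, then supply an overview, close-ups of the cell bodies, and cross-sections showing depth. List them as "sox10-GFP-positive cells," because their identity is unknown. Findings differ between labs, so verify that the pattern repeats across your animals and state the line and stage.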